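A hurried analyst might judge an overnight, room-temperature digest of bead-bound protein excellent, because the recovered fragments are so completely cut. Yet it identifies fewer proteins than a short, hot digest with heat-stable enzyme, possibly because much of the aggregate is never reached. The fragments say nothing about what stayed behind.

In general, evidence that a reagent worked on the accessible part of a sample cannot vouch for the remainder.

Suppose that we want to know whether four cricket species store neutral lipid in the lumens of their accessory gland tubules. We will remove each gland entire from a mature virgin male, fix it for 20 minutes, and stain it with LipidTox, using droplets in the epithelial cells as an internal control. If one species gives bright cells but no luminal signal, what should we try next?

The control and the target lie at different depths. When a reagent stalls partway in, the shallow control succeeds while the deep target goes uncounted. The bright epithelial droplets are like the well-cut fragments, and the secretion is like the protein left on the beads. We might wrongly declare it free of lipid.

Intact, fixed Drosophila glands can exclude dye in one species while admitting it in relatives. Whether cricket tubules do so needs testing. Harsher chemistry is the wrong lesson to borrow, however, since detergents and solvents can remove the lipid itself.

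Record the species as unknown, however many males agree, and cut open further tubules. Restain, starting with LipidTox at 1:50 for an hour, and open a positive species alongside to check for handling damage. Confirm in transmitted light that secretion remains, and look near the cut. Stained structures there mean present. Score absent only when exposed contents are negative with a second, chemically different dye as well, and differential interference contrast reveals nothing like the structures in positive species.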